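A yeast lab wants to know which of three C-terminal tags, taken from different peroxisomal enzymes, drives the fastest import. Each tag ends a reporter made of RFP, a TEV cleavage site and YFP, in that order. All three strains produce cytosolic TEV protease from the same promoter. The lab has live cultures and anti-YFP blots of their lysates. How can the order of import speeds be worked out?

Rank the tags by imaging where RFP ends up. Cutting before import strands RFP in the cytosol, whereas cutting afterward leaves it inside. Both give identical bands, and later cutting probably occurs because protease rides in on its substrate, so blots can hide large differences.

Let B be background-subtracted mean RFP brightness in YFP-marked peroxisomes divided by that in cytosol, and let v be the peroxisomal share of cell volume, about 0.0085. Amount is concentration times volume, so inside and outside amounts scale as Bv and 1 − v. The imported fraction is therefore f = Bv/(Bv + 1 − v). Higher f means faster import.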